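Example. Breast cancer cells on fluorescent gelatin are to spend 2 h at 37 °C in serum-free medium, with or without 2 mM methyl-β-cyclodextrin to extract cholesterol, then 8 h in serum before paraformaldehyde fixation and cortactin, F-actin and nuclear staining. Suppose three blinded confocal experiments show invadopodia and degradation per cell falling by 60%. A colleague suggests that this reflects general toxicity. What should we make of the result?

Let's follow the cholesterol first. Cyclodextrin pulls it from the membrane into the medium, which we remove. During the eight hours in serum, cells regain some from lipoproteins and synthesis. That recovery would shrink the effect, so it cannot explain away a 60% fall. Both groups share the serum starvation.

Next we follow the gelatin. Invadopodial proteases cut it, fluorescent fragments diffuse away, and dark holes remain as a cumulative record. Cortactin and actin puncta give us a snapshot at fixation, and both measures fall together.

Finally, we divide by cells. Could toxicity do this? Dead cells that detach leave the denominator while their holes stay behind, which tends to raise degradation per cell. We would need a large share of the attached cells to be badly injured. That is unlikely after a fairly mild 2 mM, two-hour treatment, and our images should reveal it as rounding, condensed nuclei or collapsed actin.

So we can reasonably conclude that cholesterol extraction impairs invadopodia and matrix degradation, with general toxicity an unlikely explanation. Comparing cell counts, spreading and nuclei in the existing images addresses our colleague's concern, and rescue with cholesterol-loaded cyclodextrin would strengthen the attribution to cholesterol.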